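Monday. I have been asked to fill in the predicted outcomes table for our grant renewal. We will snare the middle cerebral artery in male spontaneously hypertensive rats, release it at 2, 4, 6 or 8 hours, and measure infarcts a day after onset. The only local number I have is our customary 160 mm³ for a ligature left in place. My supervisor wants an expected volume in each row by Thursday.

The standard move would be to draw a rising curve that flattens at 160, but that leaves no room for injury caused by returning blood. A flat stretch tells me that rescue has ended. It cannot tell me whether harm starts later.

I will enter roughly 160 mm³ for both 2 and 4 hours, then roughly 240 mm³ for 6 hours, since release that late can give half again the permanent volume in this preparation. The 8-hour row gets "to be piloted." I have no basis for extending the rise or assuming it stops.

I also need to add a concurrent permanent row, plus vehicle animals with matching release times wherever we propose treatment. The methods will specify visible reflow, indirect infarct volumes and a separate swelling measurement. I should not expect the indirect correction to erase the excess.

A footnote will say that support is limited and reports from different labs conflict, so our first cohort will check the prediction. I will claim nothing about tissue loss beyond 24 hours.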